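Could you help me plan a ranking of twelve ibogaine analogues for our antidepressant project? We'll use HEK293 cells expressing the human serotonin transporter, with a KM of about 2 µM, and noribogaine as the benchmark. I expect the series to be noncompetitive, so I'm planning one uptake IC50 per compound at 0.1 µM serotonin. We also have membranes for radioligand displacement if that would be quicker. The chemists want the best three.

Measure each compound at high serotonin as well before you rank them. Your benchmark lowers Vmax without detectably changing KM, yet gains about threefold in potency when high serotonin is present during preincubation and uptake. We can't assume that the analogues share this behavior, but if they differ in it, a shift of that size could reorder close candidates.

1. Run full uptake inhibition curves at 0.1 and 10 µM serotonin, each with and without serotonin in the preincubation. These four curves per compound deserve most of your effort.

2. Fix inhibitor preincubation at 10 minutes throughout. Subtract nonspecific uptake, normalize to vehicle wells with the same serotonin history, and include noribogaine on every assay day.

3. Collect saturation curves under the same preincubations, so that both assays describe cells in the same condition.

4. For each protocol, fit v = Vmax × S/[KM(1 + I/Kic) + S(1 + I/Kiu)]. Here S is serotonin, I is inhibitor, and Kic and Kiu are the competitive and uncompetitive constants. The predicted KM is the control value multiplied by (1 + I/Kic)/(1 + I/Kiu). If your measured confidence interval spans both values, you could not have seen the change.

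5. Leave the membranes out of the ranking. In 120 mM sodium, expect 10 µM serotonin to raise noribogaine's displacement IC50 about fourfold, the reverse of its effect in uptake.

6. Annotate each analogue. Greater potency at high serotonin in both protocols means an uncompetitive component, while a gain only after serotonin preincubation means dependence on prior exposure. Constant, tightly estimated IC50s support "noncompetitive" from 0.1 to 10 µM.

Then rank the compounds within each condition. If the same three lead throughout, advance them. If the order changes, send the chemists the separate rankings and favor the three that stay most potent across conditions, since it has yet to be shown whether the shift occurs in neurons.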